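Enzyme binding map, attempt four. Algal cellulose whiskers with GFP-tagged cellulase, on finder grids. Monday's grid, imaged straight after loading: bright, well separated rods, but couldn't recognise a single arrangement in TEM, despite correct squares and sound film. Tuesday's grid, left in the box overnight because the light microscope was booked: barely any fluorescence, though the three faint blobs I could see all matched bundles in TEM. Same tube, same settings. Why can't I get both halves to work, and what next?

Drying probably explains both days. Monday's grid was still wet under the light microscope, and the retreating water then rearranged the whiskers. Tuesday's had already dried, so positions matched, but GFP loses much of its fluorescence when dry.

Try gelatin, which holds whiskers apart and in place, still fluorescent and visible in TEM. Mix labelled whiskers (0.002 mg/mL) 1:1 with 2% gelatin, hold at 45 °C for 15 minutes, and cool to room temperature. Apply 5 µL for two minutes, blot and map promptly, then dry for TEM without rinsing or staining. Warm gelatin may alter binding or speed digestion, so check labelling and whisker shape against an untreated sample.

If either changes, anchor the whiskers before labelling instead:

1. Glow discharge the grid, apply 0.01% polylysine for a minute, and rinse.
2. Adsorb dilute whiskers alone, wash off loose ones, and dry fully.
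3. Block with 0.1% BSA for ten minutes, add the cellulase, and rinse. Keep binding cold and brief to limit digestion, and include a grid without whiskers to check background.
4. Map in buffer, then rinse with water, negatively stain and dry for TEM.

Either way, before booking TEM, image one square wet and again dry, using darkfield if the fluorescence vanishes, to check that the pattern holds. You could also rewet a spare dried grid, since the GFP signal may partly return.

If whiskers still move, label the cellulase with a dye that tolerates drying, such as Alexa Fluor 568, confirm that it still binds, and map the grid fully dry. That also allows binding in suspension without warming.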